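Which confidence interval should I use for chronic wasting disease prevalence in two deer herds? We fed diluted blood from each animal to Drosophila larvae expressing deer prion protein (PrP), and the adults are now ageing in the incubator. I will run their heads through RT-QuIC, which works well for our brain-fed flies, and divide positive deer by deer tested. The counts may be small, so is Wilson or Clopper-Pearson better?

**Best answer:** Wilson is fine, but fix your numerator first. Unlike brain, infected blood speeds climbing loss and death in these flies without producing detectable seeding, so both herds could falsely score zero.

Measure climbing repeatedly and fit one slope per vial. Count a deer as presumptively positive when its blood makes PrP flies decline significantly faster than matched uninfected blood does, with no such difference in non-PrP flies carrying the same driver. Earlier death supports the call. Include known infected blood. Field sensitivity and specificity are unknown, so confirm positives in the deer and report a detection rate.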